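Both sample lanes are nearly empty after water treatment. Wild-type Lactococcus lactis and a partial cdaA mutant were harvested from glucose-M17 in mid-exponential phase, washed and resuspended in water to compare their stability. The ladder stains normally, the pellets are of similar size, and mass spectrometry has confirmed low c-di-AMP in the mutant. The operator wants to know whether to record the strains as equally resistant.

The likely cause is the harvest medium. Glucose-M17, like heart infusion or salted broth, can leave a susceptible mutant fairly stable in water. Repeating the same preparation will not settle the question.

To correct this, confine glucose-M17 to stocks and starters. Subculture both strains 1:100 into glucose-yeast extract broth without NaCl (per liter, 13.3 g glucose, 13.3 g yeast extract and 10 mL of 0.1 M K2HPO4). At roughly OD600 0.5, wash the cells from 1.5 mL in full-strength and then tenfold-diluted buffer (0.1 M potassium phosphate, pH 6.5, 10 mM MgSO4). Take them up in 100 µL water, centrifuge within 1 minute at 17,000 × g for 3 minutes, and electrophorese 20 µL of supernatant.

To confirm the fix, look for stronger mutant DNA and rRNA bands that weaken when parallel cultures receive 0.05-0.2 M NaCl.

If the lanes stay empty, run the washes, since cells may have burst there. Then try another medium, because evidence for this remedy covers few strains.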